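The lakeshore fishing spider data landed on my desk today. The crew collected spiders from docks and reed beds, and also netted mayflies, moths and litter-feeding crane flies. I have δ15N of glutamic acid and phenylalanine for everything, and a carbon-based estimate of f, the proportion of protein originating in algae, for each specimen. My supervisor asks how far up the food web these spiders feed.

I should calculate spider trophic position as 2 + (G − β − 1.89) / 7.64, with G being glutamic acid δ15N minus phenylalanine δ15N, and β = 3.4f − 8.4(1 − f).

The separate 1.89 term is the decision that matters most. Most consumers push G up by about 7.6‰, whereas spiders seem to manage a quarter of that, perhaps because they digest externally and accumulate guanine. With the familiar 1 + (G − β) / 7.64, I would shortchange them by about 0.75 and make these hunters look barely higher than their food.

That familiar version is still right for the insects, each with its own f. I must resist tuning β to put them at level 2. Microbes can lift litter feeders such as these crane flies to around 3, and tuning would erase a real step.

The spider value is not firmly known, so I will carry its standard deviation of 1.39‰ alongside my other uncertainties. Before sending anything, I will look for a gap of about one level between the spiders and their diet-weighted prey.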